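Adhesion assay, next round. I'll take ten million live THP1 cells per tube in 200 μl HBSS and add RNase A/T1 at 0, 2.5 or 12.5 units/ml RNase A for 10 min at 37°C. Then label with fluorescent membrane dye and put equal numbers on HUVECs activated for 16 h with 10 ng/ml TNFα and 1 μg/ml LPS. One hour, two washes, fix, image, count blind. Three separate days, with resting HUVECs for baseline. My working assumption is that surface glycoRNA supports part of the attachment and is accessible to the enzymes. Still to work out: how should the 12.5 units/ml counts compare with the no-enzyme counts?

If exposed glycoRNA helps these cells attach, cutting it should remove some contacts, while integrin binding to ICAM-1 and VCAM-1 on the activated HUVECs remains. That points me towards a partial loss.

Could I just be injuring the monocytes? RNases A and T1 don't disrupt membranes, enter intact cells inefficiently, and any RNase A reaching the cytosol meets abundant ribonuclease inhibitor. Injury would have to disable a sizeable fraction of cells to mimic the effect, which is unlikely after ten minutes. The dense suspension and dye labelling are shared with the no-enzyme tube, and a viability reading when I count for plating would reveal any surprise.

I also wonder whether surface RNA could return during labelling and the hour of attachment. Some might, shrinking the difference, but I wouldn't expect synthesis and trafficking to restore it fully that quickly. I'll keep the interval short and consistent.

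On my working assumption, I expect fewer attached THP1 cells per field at 12.5 units/ml than without enzyme, probably still above the resting-HUVEC baseline. The 2.5 units/ml counts should be intermediate, or similar to the high dose if digestion is already saturated. That would support a contribution from accessible surface RNA, though RNase alone doesn't establish that the relevant RNA is glycosylated.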